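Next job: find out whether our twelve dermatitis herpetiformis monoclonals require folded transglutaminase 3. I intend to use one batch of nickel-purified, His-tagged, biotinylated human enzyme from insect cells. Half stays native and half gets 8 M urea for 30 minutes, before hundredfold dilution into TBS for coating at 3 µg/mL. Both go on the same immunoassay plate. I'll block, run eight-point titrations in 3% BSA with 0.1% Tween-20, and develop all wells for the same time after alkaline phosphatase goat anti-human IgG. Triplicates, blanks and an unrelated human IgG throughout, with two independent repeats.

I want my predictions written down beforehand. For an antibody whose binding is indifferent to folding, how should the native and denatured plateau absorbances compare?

A plateau reports how many accessible epitopes are in the well, provided the substrate and reader aren't saturating. The shared batch, plate, secondary and development time cancel most other influences. Coating doesn't automatically cancel, because the two halves adsorb separately, and if less urea-treated enzyme stuck, even a folding-indifferent antibody would appear to prefer native protein.

How large could that shortfall be? Only 80 mM urea reaches the well, far too little to compete seriously with adsorption to polystyrene, and it is washed out before the antibodies arrive. Unfolded proteins expose hydrophobic surfaces and generally coat well. Some enzyme could aggregate or stick to the tube on dilution, but assuming 100 µL per well, you are offering 300 ng, roughly the capacity of a high-binding surface. Modest losses could shift the plateau, but mimicking abolished binding would require losing most of the coat, which is unlikely if you plate promptly.

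The two coats could also be more alike than intended, since some enzyme may refold on dilution and some native enzyme unfolds on plastic. Efficient refolding of a large, multidomain protein is unlikely, and adsorption usually leaves plenty of conformational epitopes intact. Either effect would narrow the contrast for a folding-dependent antibody without changing the prediction for an indifferent one.

I would write down approximately equal plateaus, with a blank-subtracted denatured-to-native ratio near 1. As a rough allowance, differences of a few tens of percent could reflect coating or epitope accessibility, whereas a fall to near background indicates dependence on folding. To interpret any intermediate results, a few wells of each coat developed with streptavidin-alkaline phosphatase will give you an approximate loading comparison using the biotin already there.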